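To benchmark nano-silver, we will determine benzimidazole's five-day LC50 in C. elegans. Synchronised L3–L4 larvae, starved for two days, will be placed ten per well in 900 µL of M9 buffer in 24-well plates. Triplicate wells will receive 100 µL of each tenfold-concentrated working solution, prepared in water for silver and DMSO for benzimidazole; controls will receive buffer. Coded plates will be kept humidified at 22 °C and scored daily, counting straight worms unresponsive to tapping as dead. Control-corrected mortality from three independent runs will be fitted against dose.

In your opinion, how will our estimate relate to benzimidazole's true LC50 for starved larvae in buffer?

Let's follow the benzimidazole from the tube to the fitted number. It starts dissolved in DMSO, and we put 100 µL into 900 µL of M9. Could it precipitate or disappear into the plastic? It is small, fairly polar, stable and soluble in water at roughly a few grams per litre, so losses should be minor except at very high doses. Humidification limits evaporation, so the nominal concentration should roughly hold.

But its solvent travels with it. Every benzimidazole well now contains 10% DMSO, about 1.4 M, and it stays there for five days. Worm assays normally keep DMSO at or below about 1%. At ten times that, we expect membrane and osmotic stress, paralysis and substantial death from the solvent alone, and drug uptake may change too. When we tap the plate, those casualties look just like benzimidazole deaths.

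Next the counts enter the control correction. Our controls received only buffer, so we remove deaths from starvation and handling, while every DMSO death is credited to benzimidazole. Because the solvent concentration is the same at every dose, mortality will stay high even as the drug concentration approaches zero. The silver wells carry no such burden, so the error doesn't cancel in our benchmark either.

Our estimate will therefore most likely fall well below the true LC50, making benzimidazole look too toxic relative to nano-silver. If DMSO alone kills more than half the worms, which is quite plausible, we may get no meaningful LC50 at all. Adding a 10% vehicle control would reveal this but wouldn't rescue the measurement. We should dissolve benzimidazole directly in M9 where solubility allows, or keep final DMSO at about 0.5–1%, matched across all doses, silver wells and controls, and confirm that starved larvae tolerate that level for five days.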